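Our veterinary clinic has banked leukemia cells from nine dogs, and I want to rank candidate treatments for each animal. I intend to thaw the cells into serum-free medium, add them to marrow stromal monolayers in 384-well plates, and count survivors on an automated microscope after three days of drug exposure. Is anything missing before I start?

A quick ranking could mistake counting errors for drug sensitivity, because leukemia cells added in fresh medium can detach stroma into uncountable clumps. Instead, condition your serum-free medium on separate, rinsed stromal dishes for three days. Centrifuge it, immediately suspend the leukemia cells in the undiluted supernatant, and gently add one volume to two volumes already in each well. With human cells, this seems to reduce detachment while preserving drug responses. It is unproven for dogs, so try several samples in both media, inspect the layers, and compare potencies wherever both remain intact.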